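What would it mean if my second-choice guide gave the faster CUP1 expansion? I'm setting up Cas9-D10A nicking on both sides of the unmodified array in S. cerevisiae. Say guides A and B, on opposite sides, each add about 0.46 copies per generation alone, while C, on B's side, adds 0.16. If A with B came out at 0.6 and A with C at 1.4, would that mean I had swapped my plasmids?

A solo rate tells you how many copies a guide adds alone, and it need not predict a pair's rate. Your numbers wouldn't require a mix-up. At native CUP1, two strong guides can be less than additive, and a moderate partner can be two to three times as fast. Credit A with C as a pair, because C differs from B in sequence and position as well as strength. Run both pairs side by side in triplicate in your finished strain, with single guides and a non-targeting control. If A with C still adds more copies per generation, use it.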